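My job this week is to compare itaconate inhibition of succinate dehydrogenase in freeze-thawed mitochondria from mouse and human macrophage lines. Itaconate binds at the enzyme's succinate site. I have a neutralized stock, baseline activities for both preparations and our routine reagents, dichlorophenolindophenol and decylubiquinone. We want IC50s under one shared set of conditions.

I should use the routine dye assay, decylubiquinone included. Added quinone makes an inhibitor look weak when the two compete for the quinone site, as with carboxamide fungicides. That would call for succinate:cytochrome c reductase running on endogenous quinone. Itaconate competes with succinate, however, so that reason to switch is absent.

I'll match uninhibited activities, hold succinate constant, titrate itaconate and follow dye reduction at 600 nm. Then I'll fit the background-corrected rates relative to untreated controls and report each IC50 alongside the succinate concentration.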